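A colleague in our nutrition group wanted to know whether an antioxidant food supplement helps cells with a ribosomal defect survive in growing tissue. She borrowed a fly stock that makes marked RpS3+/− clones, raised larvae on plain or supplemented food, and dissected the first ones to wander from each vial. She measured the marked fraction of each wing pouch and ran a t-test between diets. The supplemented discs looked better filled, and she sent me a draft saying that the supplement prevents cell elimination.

My review was that the draft cannot yet support this claim, chiefly because the larvae were not sexed. Minute cells take up much less of the wing pouch in males than in females, and the two distributions may barely overlap. A mixed sample has mean pM + (1 − p)F, where p is the proportion of males and M and F are the male and female means. A few extra females on the supplement could therefore create the apparent benefit. I suggested the following repeat.

1. Sex every larva before dissection, using the large translucent testes to recognise males, and keep the sexes in separate tubes. This is the change that matters most.
2. Include both diets in every heat-shock batch, since coverage shifts between batches even within a sex.
3. Divide loser area by pouch area for each disc. Compare supplemented males with plain-food males from the same batch, and do likewise for females.
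4. Stain for apoptosis and image the whole depth of the epithelium, because dying cells tend to sit basally.
5. Score the fraction of loser cells that are apoptotic within about 8 µm of winners, and score clone centres separately. Border death shows no detectable sex difference and is fairly steady across batches.
6. Read the two measurements together. More coverage with unchanged border death points towards growth. Less border death supports protection, and it can occur without any gain in coverage.

I added that moving FLP off the X chromosome would not spare her the sorting. The gap persists with autosomal hs-FLP and is absent from neutral clones, so unequal induction is an unlikely cause. The evidence comes from a single laboratory and the mechanism is unknown, so she should measure the gap on her own food, using brothers and sisters from one vial.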